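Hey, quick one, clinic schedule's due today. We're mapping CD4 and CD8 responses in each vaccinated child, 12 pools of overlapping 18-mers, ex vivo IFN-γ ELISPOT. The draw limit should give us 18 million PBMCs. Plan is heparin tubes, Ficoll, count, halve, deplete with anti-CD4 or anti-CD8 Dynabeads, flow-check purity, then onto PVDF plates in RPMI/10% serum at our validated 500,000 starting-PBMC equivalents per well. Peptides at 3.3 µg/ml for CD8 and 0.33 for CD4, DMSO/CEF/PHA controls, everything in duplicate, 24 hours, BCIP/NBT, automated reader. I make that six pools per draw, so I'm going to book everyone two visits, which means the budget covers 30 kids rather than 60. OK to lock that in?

Nine million starting cells per arm gives 18 wells, and controls take six, so six pools is right for that layout. All twelve need 30 wells per arm. Dropping to 300,000 equivalents would just fit, but leaves nothing for flow and sacrifices sensitivity to weak responses.

The costly step is halving. Reciprocal depletion suits generous adult draws, but here it throws away half of each child's CD4 and CD8 cells on the beads. A single CD8 separation of the whole sample would give a depleted fraction for CD4 responses and a captured fraction for CD8 responses. Each would represent 18 million starting cells, or 36 wells, enough for everything with some spare.

Would the captured cells still work? Attached beads complicate flow cytometry, but ELISPOT measures secreted cytokine, and cells and beads are largely washed away before development. Binding CD8 alone is unlikely to trigger IFN-γ, and your DMSO wells would reveal it, although the beads could dampen recognition. Presentation is the larger concern, because that fraction has few monocytes and 18-mers need trimming. However, CD8 cells carry class I and can present to one another, while serum peptidases and your higher peptide concentration should help. CEF cannot settle this, since its short peptides need no trimming. The CD4 arm keeps its presenting cells and is the same preparation you already use.

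I wouldn't lock in two visits, because you risk halving the cohort unnecessarily. Book first visits for 30 children today, keep the remaining slots provisional, and plan on one CD8 separation with both fractions plated. Before using study samples, compare bead-bound CD8 cells with your current CD4-depleted preparation, using adults with known CD8 responses to 18-mers. If spots and background agree, give the remaining slots to 30 more children; otherwise, use them as second visits. I'm sure of the cell arithmetic and moderately confident that the captured cells will perform well enough.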